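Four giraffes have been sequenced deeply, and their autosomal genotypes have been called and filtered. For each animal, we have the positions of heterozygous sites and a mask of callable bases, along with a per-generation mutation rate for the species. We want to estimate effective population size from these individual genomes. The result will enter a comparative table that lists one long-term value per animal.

Two chromosome copies share an ancestor about 2Ne generations back on average. Each accumulates mutations at rate μ, so heterozygosity is approximately H = 4Neμ.

PSMC divides those ancestral times into intervals. Merging or splitting the youngest can each produce false peaks, depending on the genome. Recent trajectories therefore require runs beginning `4`, `2+2` and `1+1+1+1`, keeping each genome's least spiky result.

A single long-term value involves no time intervals, so that problem cannot arise. Divide heterozygous sites by callable bases to obtain H, and report Ne = H/(4μ) as usual.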